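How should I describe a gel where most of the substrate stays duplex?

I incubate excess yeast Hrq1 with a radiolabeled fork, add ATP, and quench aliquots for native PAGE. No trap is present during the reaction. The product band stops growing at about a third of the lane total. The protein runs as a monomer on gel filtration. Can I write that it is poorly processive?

Best answer: That wording could blame the enzyme for a limit set by your pipetting order. Even monomeric Hrq1 can unwind roughly twice as much when it meets ATP before DNA.

Run two time courses with identical final concentrations. Preincubate one tube with fork for five minutes and start with ATP. Preincubate the other equally long with ATP and magnesium and start with fork. Compare the plateaus and report each with its order. If they match, check reannealing, inactivation and ATP depletion. A processivity claim needs a separate experiment with preloaded enzyme and a trap.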